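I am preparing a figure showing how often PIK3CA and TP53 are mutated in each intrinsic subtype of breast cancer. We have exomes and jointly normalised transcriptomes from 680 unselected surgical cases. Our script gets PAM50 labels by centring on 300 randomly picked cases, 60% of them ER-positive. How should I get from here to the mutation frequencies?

Secure the labels before counting mutations. Another pick of 300 would relabel around one case in twenty, since many tumours fit two centroids about equally well.

Treat your present labels as a first pass. Group all 680 cases by label and take each gene's mean log2 value per group. Average the group means without weighting by size, leaving out Normal-like if it is rare. Subtract the result from the uncentred log2 matrix and rerun PAM50. Check about ten seeds, expecting nearer one disagreement in a hundred. Then calculate each subtype's mutated fraction with a binomial confidence interval.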